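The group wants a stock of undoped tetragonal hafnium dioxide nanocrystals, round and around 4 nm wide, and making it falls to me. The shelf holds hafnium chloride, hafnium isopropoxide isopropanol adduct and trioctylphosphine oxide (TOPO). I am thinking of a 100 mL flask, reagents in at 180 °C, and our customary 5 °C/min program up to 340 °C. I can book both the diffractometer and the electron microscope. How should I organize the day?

The main thing to change is when the powder goes in. With this precursor pair in TOPO, our customary program produces monoclinic rods. Adding the powder at 340 °C produces near-round dots of about 4 nm, which diffraction identifies as tetragonal, though I can't firmly exclude cubic or a monoclinic share. The two routes finish at the same temperature, so the final setpoint alone tells me little.

I'll begin in the glovebox, mixing 0.64 g of the chloride with 0.95 g of the isopropoxide adduct, which is 2 mmol of each. The mixture stays sealed in a glass transfer vessel until I need it.

Next I'll degas 10 g of TOPO under vacuum at 120 °C for one hour and heat it by itself to 340 °C under argon in the three-neck flask. Going to 390 °C gives the same phase with slightly smaller dots on average, but I have no need for that.

Once the liquid itself is at temperature, I'll stir vigorously and tip the powder in against an argon counterflow. Flammable, corrosive vapors can evolve fast, so the flask belongs in the fume hood with a shield in front of it.

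I have no established best hold time to copy, so I'll allow two hours and draw aliquots along the way. Then I'll cool to about 80 °C, wash with acetone and centrifuge.

For the phase I'll use powder X-ray diffraction. The microscope is for size and shape, at low dose, since high-resolution imaging can turn these dots monoclinic and I could end up discarding a good batch over a change I caused. If anyone needs tetragonal distinguished from cubic, I'll try Raman spectroscopy or pair distribution analysis.

That fixes the order of the day. I'll heat the solvent first, add the powder second, and book the diffractometer ahead of the microscope.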